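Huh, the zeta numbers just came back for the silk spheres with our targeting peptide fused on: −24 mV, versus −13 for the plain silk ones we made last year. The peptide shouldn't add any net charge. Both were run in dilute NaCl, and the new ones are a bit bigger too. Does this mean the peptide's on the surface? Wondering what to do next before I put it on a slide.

Not by itself. A neutral peptide could shift zeta by changing which groups are exposed, but samples measured a year apart could easily differ by 11 mV through pH, salt concentration or batch variation. Unbuffered NaCl has a poorly controlled pH, and the larger size doesn't locate the peptide either.

Check how each was purified, too. Acid extraction without guanidine can give larger, more negative spheres than heat extraction with it, possibly by changing the silk's folding.

Make plain and peptide spheres side by side from identically purified protein, ideally three batches each, and measure them together in 10 mM NaCl lightly buffered to one pH, checking that conductivity matches.

To show exposure, test binding to the target or an antibody against the peptide, with plain spheres and competing free peptide as controls. For now, the slide can say "Zeta potential −24 mV (earlier plain batch −13 mV); matched comparison and binding test pending."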